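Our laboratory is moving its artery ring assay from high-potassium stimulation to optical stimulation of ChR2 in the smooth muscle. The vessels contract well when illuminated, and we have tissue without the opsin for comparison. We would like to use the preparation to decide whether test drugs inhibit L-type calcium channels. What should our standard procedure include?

Above all, let a known blocker determine your intensity. Tuning for the strongest contraction understates inhibition, because intense light appears to deliver calcium directly through ChR2. It raises cell pH as well, and tissue without the opsin will show neither effect.

1. Map plateau tension against irradiance measured at the ring, from about 0.01 to 7 mW/mm². Sample closely under 0.2 and allow seven minutes per exposure, as force builds slowly.
2. Map it again under saturating block. Use 1 µM nifedipine and verify it against high potassium.
3. Fit two sigmoid curves, and work out what share of contraction nifedipine removes at each intensity.
4. Adopt a setting comfortably within the range where that share is 95% or more. Expect to give up over half of the available force.
5. Keep to 0.1 mW/mm² or less unless you have confirmed steady intracellular pH. That guide rests on aorta from a single mouse line.
6. Test drugs on unused rings beside a nifedipine control, and verify positives with an independent assay.

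Redo both curves whenever the vessel type, mouse line, or apparatus changes.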